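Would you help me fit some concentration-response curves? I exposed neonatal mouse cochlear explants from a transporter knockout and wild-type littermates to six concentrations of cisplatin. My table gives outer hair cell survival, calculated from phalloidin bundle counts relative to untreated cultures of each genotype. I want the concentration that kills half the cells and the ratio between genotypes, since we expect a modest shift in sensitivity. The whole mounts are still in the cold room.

The values going into the fit need attention first. Some bundles that persist after cisplatin have no cell body, so your table may overstate survival and put the midpoint at too high a concentration. The excess need not be equal across doses or genotypes, so it may not cancel in your ratio.

Recover the mounts and immunostain for myosin VIIa. At matched cochlear positions, step through confocal planes and count a bundle only if it joins its own body. Note detached bundles and bundleless bodies separately.

For every dose and genotype, obtain d, the proportion of bundles that lack a body. Then use intact survival = bundle-based survival × (1 − d at that dose) / (1 − d in untreated cultures). Measure d throughout, because no dependable constant covers a dose series.

Fit logistic curves for each region, and estimate the midpoint ratio with an interval obtained by resampling animals. Describe each midpoint as the concentration that halves the intact count, since bundleless cells may be living. If the mounts cannot be restained, report it as the concentration that halves bundle number.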